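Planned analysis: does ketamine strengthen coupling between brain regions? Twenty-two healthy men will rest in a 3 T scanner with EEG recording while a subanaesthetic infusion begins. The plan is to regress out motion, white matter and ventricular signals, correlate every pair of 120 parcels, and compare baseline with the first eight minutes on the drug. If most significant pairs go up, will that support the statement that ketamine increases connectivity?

Not by itself. Tissue regression gives mostly increases in this setting, but the same scans give far more changes, mostly decreases, once noise components from independent component analysis (ICA) are removed. One pipeline hides that dependence. ICA probably reduces drug-related artefacts, although it may take neural signal too.

To check, fit three models, each with 24 motion terms and a 0.01 Hz high-pass filter:

1. Use the planned tissue regressors.
2. Add ICA noise regressors chosen by a classifier such as FIX.
3. Replace those additions with equally many surrogates, phase-randomising each until it correlates below 0.1 with its original.

Count significant increases and decreases in each. If models 2 and 3 shift the balance alike, suspect nonspecific signal loss from extra regressors. If only model 2 shifts it, as expected here, the content of the removed components matters.

State a direction outright only if all three agree. Otherwise, present the results together and say that the direction depends on the clean-up.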